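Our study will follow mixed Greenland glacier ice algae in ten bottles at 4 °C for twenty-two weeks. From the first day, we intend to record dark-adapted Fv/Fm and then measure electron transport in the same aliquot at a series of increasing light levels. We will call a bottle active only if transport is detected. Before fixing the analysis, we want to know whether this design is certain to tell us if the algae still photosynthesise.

The design will reveal a loss of measurable transport that Fv/Fm misses. By about five months at 4 °C, these communities show no detectable photosystem II electron transport, though their ratio is still close to 0.5. The light series, known as a rapid light curve, exposes that difference. It cannot guarantee that every cell is inactive, because a few survivors might work below the detection limit.

**Measurement.** Aliquots will rest in darkness for no less than 5 minutes before Fv/Fm is read. Nine consecutive 20-second light steps will follow, beginning at 0 and ending at 3,480 µmol photons m⁻² s⁻¹. We will log fluorescence under each light level, F, and its maximum during a saturating pulse, Fm′.

**Primary outcome.** At irradiance E, relative transport will be rETR = 0.5 × E × (Fm′ − F)/Fm′. Each bottle's rETRmax will be compared with its day-zero value. Transport is still measurable at three weeks, but the timing of its disappearance is unresolved, so sampling will continue at intervals throughout.

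**Verification of flat curves.** We will measure a filtered blank and active algae diluted to the raw fluorescence of the aged aliquot. A clear curve from the diluted algae will show that transport is detectable at that signal level. When signals are weak or curves stay flat, we will first try concentrating the cells and applying gentler steps, although these changes may not uncover any transport.

**Cell fate.** Absence of detectable transport is not proof of death. Subsamples will undergo a recovery test in favourable conditions before we consider calling them dead or dormant.

**Reporting.** We will adopt the design with these checks. Bottles with measurable transport will be classed as photosynthetically active. Those with verified flat curves will be reported as having no detectable transport, with any remaining Fv/Fm described as persisting variable fluorescence and excluded from activity rankings.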